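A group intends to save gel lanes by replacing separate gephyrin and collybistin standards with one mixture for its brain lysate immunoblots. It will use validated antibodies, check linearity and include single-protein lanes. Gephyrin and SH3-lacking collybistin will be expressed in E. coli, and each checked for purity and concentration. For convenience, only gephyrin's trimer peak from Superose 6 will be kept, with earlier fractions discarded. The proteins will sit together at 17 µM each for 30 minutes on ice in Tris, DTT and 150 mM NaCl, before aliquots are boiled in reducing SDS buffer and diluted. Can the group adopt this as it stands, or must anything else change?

Keeping only the trimer peak selects one form of gephyrin, and the earlier Superose 6 fractions probably contain larger assemblies or aggregates that could behave differently towards collybistin. That would matter in a binding or clustering experiment. Here, however, the material is boiled in reducing SDS, which converts trimers and larger assemblies into the same unfolded chains. An antibody on the blot cannot tell which peak a chain came from, so discarding the early fractions costs only yield.

Collybistin without its SH3 domain lacks the usual autoinhibition, and at 17 µM each the proteins may well bind or form larger complexes during the half hour on ice. Material could be lost if those complexes were spun down or filtered out, but the procedure has no such step. Aliquots of the whole mixture are denatured before dilution, so noncovalent association should not persist into the dilution series or the gel. DTT limits disulfide crosslinking, and a short, cold incubation of purified proteins gives little opportunity for degradation. Any unexpected loss or interference would also show up against the single-protein lanes already planned.

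The recombinant proteins are not identical to those in brain, which include splice variants and carry modifications that E. coli will not supply. The shortened collybistin may run below some native forms, and an antibody against the SH3 domain would miss it. These limitations apply equally to the separate standards, though, and mixing adds nothing to them. Validated antibodies and the single-protein lanes cover recognition and cross-reactivity, while gephyrin, at roughly 90 kDa, resolves well from the much smaller collybistin. The two proteins may also differ in abundance in lysate and in signal per mole, so an equimolar mixture could need different dilutions for each. The planned linearity check will already establish the usable range for both.

The group can adopt the combined standard as it stands, with no further changes or checks.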